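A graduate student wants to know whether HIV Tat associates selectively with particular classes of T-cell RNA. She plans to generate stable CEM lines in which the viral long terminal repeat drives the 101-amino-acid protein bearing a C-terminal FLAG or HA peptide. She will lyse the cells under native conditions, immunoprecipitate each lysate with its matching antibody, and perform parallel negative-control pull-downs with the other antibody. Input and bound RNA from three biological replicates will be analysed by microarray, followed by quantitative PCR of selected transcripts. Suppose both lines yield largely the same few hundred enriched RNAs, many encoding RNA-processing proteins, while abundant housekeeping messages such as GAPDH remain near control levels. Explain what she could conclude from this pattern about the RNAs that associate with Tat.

I would follow the RNA from the cell to the array, starting with the protein that captures it. Tat is small, so a tag could alter its behaviour. To create this pattern, though, two different peptides would have to confer much the same new RNA preference. Both sit at the C terminus, away from the basic RNA-binding region around residues 49 to 57. Strong expression from the long terminal repeat also depends on Tat transactivation, so well-expressing lines give some reassurance that it works. A shared effect of extending the C terminus is possible, but unlikely to explain hundreds of common targets.

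At lysis, RNA can stay with Tat, fall off, change partners or remain in the insoluble pellet. Tat can also capture it through another protein. Native conditions allow all of these, and they could affect a substantial share of individual hits. That limits claims about direct contact in living cells and means the list will be incomplete, but it does not remove the evidence for selectivity among soluble RNAs.

During the pull-down and measurement, RNA could stick to beads or antibody, or appear prominent simply because it is abundant. Each antibody also serves as a negative control in the line lacking its tag, so RNA captured by the antibody alone would show up there. Comparison with input accounts for abundance, including expression changes caused by Tat, and the low GAPDH recovery argues against wholesale binding. Quantitative PCR then checks for array artefacts.

She can conclude that Tat associates reproducibly and selectively with a subset of T-cell RNAs in these lysates, largely independently of the tag used. Messages encoding RNA-processing proteins are a favoured class if their share exceeds that among expressed input transcripts. She would need crosslinking or purified components to establish direct binding, and functional experiments to show that Tat changes what happens to those RNAs.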